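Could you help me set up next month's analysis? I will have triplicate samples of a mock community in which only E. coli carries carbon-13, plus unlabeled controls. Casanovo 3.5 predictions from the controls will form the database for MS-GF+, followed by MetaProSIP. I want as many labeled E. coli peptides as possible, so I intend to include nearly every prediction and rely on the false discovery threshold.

You will get more by including fewer. In a mixture like yours, a permissive database supplies same-mass variants that beat reference peptides to their spectra. The label can still be detected, but it is credited to a different sequence, and false discovery control does not hand the spectrum back.

Even against a cutoff of 0.95, moving to 0.99 yields about a tenth more labeled reference-matching peptides, after some losses. Discard every prediction scoring 0.99 or less, build the database from the rest, and only then run MS-GF+ at a 1% spectrum-level false discovery rate.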